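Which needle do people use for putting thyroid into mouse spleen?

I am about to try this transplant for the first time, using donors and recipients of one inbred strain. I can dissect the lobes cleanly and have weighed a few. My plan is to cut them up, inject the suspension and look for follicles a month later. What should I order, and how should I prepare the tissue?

Order 20G needles and cut pieces about 0.7 mm wide. The bore is only around 0.6 mm, but thyroid is soft enough to pass. If your first mice bleed, drop to 0.5 mm with a 23G.

Don't mince finely to ease injection or prevent hypoxia. Circulation reaches the graft within about two days, so shredded follicles are probably the bigger threat. Expect 0.2 mm bits to vanish where 0.5–0.7 mm pieces take. Reports are limited and mixed, so try a few sizes at matched mass and check the four-week histology.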